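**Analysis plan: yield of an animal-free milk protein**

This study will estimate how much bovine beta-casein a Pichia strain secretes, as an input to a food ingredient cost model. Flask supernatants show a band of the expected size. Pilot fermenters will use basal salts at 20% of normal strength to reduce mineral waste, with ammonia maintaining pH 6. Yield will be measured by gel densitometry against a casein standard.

The customary choice would be to let ammonia supply all nitrogen and sample daily. However, diluting the acid removes most of the starting ammonium, and abrupt proteolysis could erase the casein between samples, mimicking poor expression. We will therefore include 5 g/L ammonium chloride before pH adjustment and inoculation. Because support for this dose is limited and comes from other proteins, we will check ammonium and reducing gels every few hours from the glycerol feed onward, supplementing early if depletion approaches. Yield will be reported at the peak of intact casein.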